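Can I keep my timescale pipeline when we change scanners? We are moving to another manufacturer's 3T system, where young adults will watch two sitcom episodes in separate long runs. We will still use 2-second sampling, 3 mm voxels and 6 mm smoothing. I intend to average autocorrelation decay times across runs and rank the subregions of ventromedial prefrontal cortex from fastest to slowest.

Keep it, but add a plot of decay time against temporal signal-to-noise ratio (tSNR, the mean before denoising over the temporal standard deviation). Make one per person, within and across subregions. In smoothed 3T television data from this area, poorer voxels tend to show longer decay, so a simple ranking may partly follow signal quality. Findings are mixed across labs, so verify this on the new system.

Why would it happen? Susceptibility artifacts near the sinuses might contribute slow fluctuations. Alternatively, that cortex might really be slower, with large genuine swings that raise the standard deviation and lower tSNR. Neither account is established, and your plot cannot choose between them. Nor can agreement between scanners, since artifacts tied to anatomy can replicate.

The next step is the same under either account. If the relation is consistently negative, regress decay on tSNR across voxels, separately for each dataset. Because this may discard real differences, report both maps and rely on the orderings they share.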